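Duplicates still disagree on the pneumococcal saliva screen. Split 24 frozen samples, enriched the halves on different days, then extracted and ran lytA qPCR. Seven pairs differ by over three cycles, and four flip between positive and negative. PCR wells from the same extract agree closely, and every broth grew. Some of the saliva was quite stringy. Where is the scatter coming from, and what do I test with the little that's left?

My best bet is uneven splitting. Pneumococci cling to mucus, so halves of stringy saliva can start with very different numbers, and near the detection limit one half may get no viable cells. Next comes variation between enrichment days, especially if one half had an extra thaw. Turbid broth only shows that the oral flora grew. Variable extraction or inhibition is third, and your agreeing wells largely clear the PCR setup.

Check your existing data first. One day being consistently later implicates thawing or enrichment, while differences in both directions among stringy samples implicate splitting. Flips with the positive half above about Ct 35 suggest low numbers. Rerun discordant extracts neat and at 1:10, where a shift well under 3.3 cycles indicates inhibition, and re-extract any saved broth with a spiked control.

Then use the remnants of a few discordant and concordant samples. Thaw once, liquefy with an equal volume of fresh 0.1% DTT for about 15 minutes, vortex and split. Enrich both halves together with identical timing. Try this on spiked spare saliva first to confirm viability, and run that across two days to measure the day effect.

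If there's too little to split, extract it all directly and test lytA plus piaB, since oral streptococci occasionally carry lytA. Report unresolved flips as indeterminate, and in future homogenize and aliquot with glycerol before freezing.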